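Feeding hormone precursors to fly larvae is meant to locate a block in making their moulting hormone. But cholesterol can carry a broadly weakened pathway through one moult, probably using leftover enzyme activity. Anyone who stops scoring there wrongly blames cholesterol supply. An undemanding endpoint makes partial function look whole.

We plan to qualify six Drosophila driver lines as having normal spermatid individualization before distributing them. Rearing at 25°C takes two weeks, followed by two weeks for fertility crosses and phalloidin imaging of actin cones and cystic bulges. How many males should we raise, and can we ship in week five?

That schedule rests on tests which a half-working process can pass, so it favours premature approval. Siring offspring is this experiment's single moult, and staining adds only that cones travel. Fertile males with coordinated cones and large bulges can still have around half their cysts fail entirely.

Set the shipping date after electron microscopy of every passing line. Raise several extra males per line, plus controls, for sectioning at two to four days old. Score mature cysts once for membrane enclosure and again for cytoplasm removal. Thirty independent cysts without a failure put the 95% upper limit near 10%. Cysts from one male aren't independent, so if that is your tolerance, budget more than thirty, spread across males.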